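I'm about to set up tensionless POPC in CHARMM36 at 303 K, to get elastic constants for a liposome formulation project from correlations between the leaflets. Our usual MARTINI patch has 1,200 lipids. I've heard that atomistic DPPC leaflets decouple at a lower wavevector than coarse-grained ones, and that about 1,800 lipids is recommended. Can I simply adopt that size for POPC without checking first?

Check before paying for it. In tensionless DPPC near 320 K, the decoupling wavevector qd is indeed about 25% lower in CHARMM36, but POPC could differ, and 1,800 is only a starting size even for DPPC.

Run your 1,200 lipids in CHARMM36 and fit the leaflet cross-spectrum to L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴], with L the box side. Count the distinct nonzero wavevector magnitudes below the fitting cutoff, 0.9qd. Keep the patch if it supplies at least four and the moduli meet your precision across time blocks and cutoffs. Otherwise, resize using POPC's own qd.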